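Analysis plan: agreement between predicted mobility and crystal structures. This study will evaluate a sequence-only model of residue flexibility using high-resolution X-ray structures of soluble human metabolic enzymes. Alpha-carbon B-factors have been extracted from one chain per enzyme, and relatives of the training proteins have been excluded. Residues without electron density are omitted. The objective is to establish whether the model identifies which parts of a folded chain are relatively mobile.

Make the primary endpoint the model's advantage over predicted secondary structure, coded as helix 1, strand 2 and coil 3. Loops tend to have elevated B-factors, so a loop detector would pass a test against zero correlation. Confirm the class ordering on training proteins. For every enzyme, obtain each method's Spearman correlation with B-factors using midranks. Success requires a positive median paired difference and a significant Wilcoxon signed-rank test. Score a structure-based simulator as the upper reference, because the rough NMR guide of 0.7 may not apply to crystals.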